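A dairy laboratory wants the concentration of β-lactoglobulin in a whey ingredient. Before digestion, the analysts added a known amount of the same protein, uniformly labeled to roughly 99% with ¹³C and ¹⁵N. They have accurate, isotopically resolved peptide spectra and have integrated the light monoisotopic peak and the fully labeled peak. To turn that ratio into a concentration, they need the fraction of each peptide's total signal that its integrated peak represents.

An isotope envelope arises because each atom independently takes one of its isotopes. With enrichments c and n, the fraction of molecules labeled at all a carbons and b nitrogens is cᵃnᵇ. Multiplying by the probability that all other atoms are their lightest isotopes gives the required heavy fraction. Small enrichment errors therefore compound in the concentration.

Each missing ¹³C subtracts 1.0033548 Da, and each missing ¹⁵N subtracts 0.9970349 Da. Distinguishing such similar losses requires 1 ppm accuracy. MATLAB's isotopicdist, with abundances alone altered, can miss heavy peptide masses by over 5 ppm, exceeding the measurement error.

Instead, combine atoms successively, as emass does. At each nominal mass, pairs with probabilities p and q give abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P. The size of isotopicdist's error is not firmly established, so test any calculator at 100% against the unlabeled monoisotopic mass plus 1.0033548a + 0.9970349b.

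Fit c and n by minimizing root-mean-square intensity differences with 1 ppm matching. Divide each area by its fraction, using natural abundances for the light peptide, and multiply the corrected light-to-heavy ratio by the spike concentration.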